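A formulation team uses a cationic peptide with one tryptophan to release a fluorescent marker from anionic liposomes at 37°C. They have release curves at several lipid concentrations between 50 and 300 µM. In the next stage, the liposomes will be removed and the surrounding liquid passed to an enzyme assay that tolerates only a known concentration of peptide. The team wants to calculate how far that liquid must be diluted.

The dilution depends on free peptide, F. Mass balance gives P = F + xL, where P is total peptide, L is lipid and x is bound peptide per lipid. Defining K = xW/F, with W = 55.3 M, yields P = x(L + W/K).

Fitting equal-release doses to this line assumes that equal release means equal loading and that K is constant. Straightness proves neither. The resulting K can be severalfold above the fluorescence value, understating F and hence the dilution. Evidence for this is sparse, so measure F directly.

Emission adds across populations, so a blank-subtracted spectrum is S = A·f + B·b, where f and b are unit-height log-normal bands for free and bound peptide. Peptide alone at concentration C fixes f and gives amplitude A₀. Since amplitude scales with concentration, F = CA/A₀.

Therefore, excite stirred, dye-free mixtures at 280 nm under the release conditions. Fit A, B, and the position and width of b. Confirm a blue shift, F between zero and P, and no aggregation. Repeat for each intended peptide and lipid concentration, because K can vary non-monotonically. Wherever F exceeds the tolerated concentration T, dilute at least F/T-fold.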